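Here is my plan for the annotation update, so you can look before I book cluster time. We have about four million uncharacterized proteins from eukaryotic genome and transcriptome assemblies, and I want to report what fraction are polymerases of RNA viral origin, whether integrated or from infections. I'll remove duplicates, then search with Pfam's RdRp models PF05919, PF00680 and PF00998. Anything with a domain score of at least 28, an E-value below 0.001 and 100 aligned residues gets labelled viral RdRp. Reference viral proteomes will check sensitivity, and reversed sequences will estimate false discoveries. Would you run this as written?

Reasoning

Integrated viral sequences aren't a problem, since your definition includes them, so the mitovirus remnants that PF05919 finds in plants would be legitimate hits. Chance matches don't worry me much either, given your combined score, E-value and length filters.

But what else do these models recognize? They describe the polymerase palm, whose fold and catalytic aspartate motifs are shared with reverse transcriptases. Uncharacterized eukaryotic proteins include a great many of those, from retrotransposons, endogenous retroviruses and organellar group II introns. That resemblance can extend beyond 100 residues, and I could easily see it reaching 28 bits. Because true RdRps should be rare in your collection, even a small rate of cross matching could supply a large share of your numerator.

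Your controls wouldn't reveal this. Reversing a sequence preserves its composition but destroys the ordered motifs, so the decoys would look reassuringly clean. Viral proteomes measure what you miss, which is useful with only three models, but they say little about mislabelled host proteins. Simply raising the threshold would sacrifice the divergent viruses and decayed integrations you want.

So I wouldn't run it as written. I think inflation by retroelements is likely, though I can't predict its size. Keep the search as a first pass, then score the candidates against all of Pfam, including the reverse transcriptase families, and assign the viral label only where an RdRp model clearly wins over the same region, leaving close calls unresolved. Estimate false positives by putting known eukaryotic reverse transcriptases through that whole procedure. Both steps should add little to your cluster booking.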